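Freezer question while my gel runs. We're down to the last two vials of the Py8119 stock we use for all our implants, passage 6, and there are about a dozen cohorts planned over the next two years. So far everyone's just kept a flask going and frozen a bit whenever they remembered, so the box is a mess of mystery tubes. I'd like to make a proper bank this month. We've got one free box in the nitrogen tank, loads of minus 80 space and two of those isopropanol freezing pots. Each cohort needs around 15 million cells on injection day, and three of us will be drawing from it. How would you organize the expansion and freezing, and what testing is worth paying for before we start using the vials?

I'd make a two-tier bank from one vial, keeping the other in reserve and retiring the mystery tubes. Expand without antibiotics, freeze 10 master vials around passage 8, then expand one into 40 working vials.

Freeze 2 million subconfluent cells per vial in 90% serum with 10% DMSO. Pots usually hold 18, so stagger batches. Move them to nitrogen the next day, ideally with two masters in another tank.

Pay for mycoplasma PCR, your facility's rodent pathogen panel and mouse STR profiling on the master. Check a working vial for recovery and mycoplasma, and confirm tumor take in about five mice.

For each cohort, thaw a fresh vial 7 to 10 days ahead and grow 30 million to cover syringe losses. Share one sign-out sheet, and never refreeze leftovers.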